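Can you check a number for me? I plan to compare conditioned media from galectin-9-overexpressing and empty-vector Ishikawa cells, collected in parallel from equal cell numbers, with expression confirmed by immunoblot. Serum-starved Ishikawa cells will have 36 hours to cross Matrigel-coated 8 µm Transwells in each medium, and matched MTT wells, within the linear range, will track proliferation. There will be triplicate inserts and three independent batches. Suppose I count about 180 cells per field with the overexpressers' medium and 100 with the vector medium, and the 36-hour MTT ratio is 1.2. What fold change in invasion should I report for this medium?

Your count responds to how many cells are on the underside at 36 hours, which depends on both crossing and changes in cell number. The raw ratio is 180/100, or 1.8. If the medium had no effect on invasion and only increased growth, you would expect about 120 cells against 100. Growth would have to differ by about 1.8-fold to explain everything, and you measured 1.2.

MTT responds to reducing activity, so that 1.2 could partly reflect metabolism per cell. The growth difference also builds over time, while cells are crossing throughout, so dividing by the endpoint value is approximate. Neither point is likely to matter much. If the whole MTT increase were metabolic, the invasion effect would be 1.8, and if it all represents extra cells, it is about 1.5. For the effect to vanish, matched wells in their linear range would have to understate the relative cell number by a third, and nothing here suggests that.

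The overexpressing cells may also release different amounts of proteases, cytokines or other factors, any of which could give the same counts without galectin-9 acting directly on the responding cells. That is plausible, but those factors are part of the medium whose effect you are measuring. Parallel collection from equal numbers of vector cells is the right comparison for that question. You would need galectin-9 depletion and add-back only to claim that the protein itself is responsible.

I would report about a 1.5-fold increase in invasion after adjustment for proliferation, calculated as 1.8/1.2, and give the raw 1.8-fold count and 1.2-fold MTT ratio alongside it. Calculate the adjusted ratio for each of your three batches, and attribute it to conditioned medium from galectin-9-overexpressing cells.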